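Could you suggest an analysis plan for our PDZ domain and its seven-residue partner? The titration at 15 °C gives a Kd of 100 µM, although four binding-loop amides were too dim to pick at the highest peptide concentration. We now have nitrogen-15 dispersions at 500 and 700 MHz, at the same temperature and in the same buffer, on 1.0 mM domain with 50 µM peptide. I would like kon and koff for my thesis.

Begin with those four amides. If leftover free-bound exchange cannot account for their dimness, your peptide may interconvert between bound conformations. Warm the endpoint sample, since recovery would support exchange. The resulting high bound R2 would make an equal-R2 fit undercount the complex and overestimate Kd, even while getting |Δω| right.

Next comes the essential change, which is to hold pB at 0.045 and release the bound R2. That number comes from pB = [S − √(S² − 4PL)]/(2P), with P = 1000 µM, L = 50 µM and S = P + L + Kd. Use Bloch-McConnell fitting, with kex global, |Δω| in ppm per residue, and both R2 values per residue and field.

Your koff is then 0.955 times kex, and kon is koff divided by 100 µM. Propagate the Kd and concentration errors by refitting.

Finally, run the conventional model and put both off-rates in the thesis. Trust the constrained version if it fits no worse, retains the titration shifts, and places high bound R2 values in that loop.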